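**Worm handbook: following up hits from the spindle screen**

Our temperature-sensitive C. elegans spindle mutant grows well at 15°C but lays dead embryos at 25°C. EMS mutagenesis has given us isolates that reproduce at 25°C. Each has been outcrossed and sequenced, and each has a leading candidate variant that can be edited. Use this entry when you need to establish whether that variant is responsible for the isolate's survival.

1. Recreate the variant in the parent, revert it in the isolate, and introduce it into wild type. These edits test sufficiency, necessity and cost.
2. Assay the parent at 25, 24.5 and 24°C, continuing downward until survivors appear. Small gains in function should show there.
3. **Test every strain at each step from 25°C to that threshold.** The isolate may have needed helper variants at 25°C, so a real suppressor alone can look inactive there. Half a degree can reveal it, although no universal offset is known.
4. Fix conditions beforehand, measure temperature at the plates, and keep shift timing constant, because the window can be narrow. Always include parent and isolate, and report every temperature.
5. Divide hatched embryos by embryos laid for each mother, and compare within temperatures. If the variant itself lowers viability, allow for that by using the product of the single-mutant viabilities as your baseline.
6. Read rescue only at milder temperatures as partial suppression, and confirm it in independent lines. Reject the variant only if reversion changes nothing and recreation fails even near the threshold.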